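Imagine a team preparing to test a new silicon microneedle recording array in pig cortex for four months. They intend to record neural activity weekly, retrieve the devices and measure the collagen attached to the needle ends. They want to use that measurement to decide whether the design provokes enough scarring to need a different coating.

**1. Why would collagen coverage be insufficient grounds for changing the coating?**

The collagen might have been there before the device. Utah arrays explanted from human cortex can have native pia over their tips, and second-harmonic generation shows fibrillar collagen in pia and scar alike. These needles will also cross pia, so the team could end up blaming the coating for a normal membrane.

**2. How should the team investigate the tissue's source?**

They should begin with vessel matching, although its reliability has not been established for pigs or this design. The essential preparation is to photograph the cortical vessels before insertion and document where each array goes.

After retrieval, they should leave the tissue attached and acquire second-harmonic images from the side and looking onto the needle ends. The starting settings are 920 nm for excitation, roughly 460 nm for detection and 10% overlap between tiles. Next they should trace the vessels and register the tracing and needle positions to the photograph. To check the method here, they should confirm that each tracing fits its own site better than unrelated patches of cortex.

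A distinctive match points to pia in the covering, though scar could be mixed in. An absence of vessels cannot rule pia out.

**3. What do the recordings add, and what should be reported?**

The team should plot spike amplitudes from matched needles through the last session. Large spikes speak against failure to penetrate, and large spikes right up to retrieval support movement of pia during extraction. Fading signals, a gap of weeks or an intervening operation leave the timing undecided, and the device may have backed out while implanted.

They should list matched tissue as containing native pia, describe the rest as collagen-rich adherent tissue of undetermined origin, and decline to change the coating on collagen coverage alone.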